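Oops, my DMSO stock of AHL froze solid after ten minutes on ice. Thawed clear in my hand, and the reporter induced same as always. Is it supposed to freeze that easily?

Yes, that's completely normal. Pure DMSO freezes at about 18.5 °C, so it solidifies quickly on ice, in the fridge and sometimes even on a chilly bench. Your stock thawed clear and induced as usual, so carry on using it.

Next time, keep the working tube at room temperature while you set up, and store the rest in small, tightly capped aliquots at -20 °C. Let each one warm up before opening, because DMSO absorbs moisture and water slowly hydrolyzes AHL. Thaw it fully and give it a quick vortex before pipetting, since the concentration is uneven in a partly frozen tube.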